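Cap the eluate volume in rapid Nanopore library preparation

When preparing rapid Nanopore libraries from bacterial DNA, it is usual to pipette enough extract to reach 400 ng in 7.5 µl, treating the elution buffer as inert, and to clean and concentrate extracts that fall short. However, more than 2 µl of Qiagen EZ1 eluate inhibits library preparation, an observation that rests on bench experience rather than a documented comparison. The full mass is also unnecessary for chromosome closure in Salmonella: about 125 ng of diluted, unpurified DNA can close the chromosome from long reads alone, and routine cleanup brings no detectable gain in depth, read length or closure.

Quantify the extract by Qubit, then mix 2 µl of EZ1 eluate with 5.5 µl of water. This is a workable cap rather than a proven optimum. For DNA already in water, use up to 400 ng in 7.5 µl. Run 12 barcodes for 48 hours and assemble with Flye, trying Canu when the chromosome stays open.

A typical EZ1 extract may supply less than 125 ng in 2 µl, and such inputs are untested. If yours falls well short, clean the DNA with 1× AMPure beads: flick to mix, wash as the manufacturer directs, air-dry for up to 20 minutes, elute in 20 µl of water and requantify. This allows the full 400 ng input.

Rapid kits use a transposase, and everything in the eluate enters that reaction. Sodium azide in the elution buffer is a possible inhibitor, but so is extraction carryover such as chaotropic salt or ethanol. Dilution and bead cleanup lower inhibitor levels whichever is responsible, whereas simply eluting in azide-free liquid might not help.

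If your system differs, barcode one extract in duplicate at 2 µl plus 5.5 µl of water and at 7.5 µl undiluted. Keep the cap unless the undiluted eluate yields clearly more sequenced bases.

Low-input closure is established for one Salmonella Heidelberg strain with the SQK-RBK004 kit and R9.4.1 flow cells, though it may not be as reliable as full input. For other species, repeat-rich genomes and newer rapid chemistries, treat these amounts as starting values. Do not assume that other elution buffers are either inert or inhibitory, or that the cap carries over to ligation kits.

By default, dilute 2 µl of EZ1 eluate to 7.5 µl and accept less than 400 ng, cleaning only when that supplies well under 125 ng.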